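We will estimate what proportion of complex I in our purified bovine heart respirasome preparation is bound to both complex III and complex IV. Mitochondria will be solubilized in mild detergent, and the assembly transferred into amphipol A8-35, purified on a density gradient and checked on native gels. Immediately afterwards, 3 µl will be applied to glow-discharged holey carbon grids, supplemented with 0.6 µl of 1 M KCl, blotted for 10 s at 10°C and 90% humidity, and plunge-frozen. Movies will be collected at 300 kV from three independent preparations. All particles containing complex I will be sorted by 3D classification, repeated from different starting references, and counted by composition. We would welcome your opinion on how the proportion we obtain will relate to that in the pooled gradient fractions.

The proportion from the particle counts will probably be lower than that in the pooled fractions, and should not be reported as their composition.

The main issue is what happens between the tube and the ice. Adding 0.6 µl of 1 M KCl to 3 µl abruptly raises the salt concentration by about 170 mM, and evaporation during a 10 s blot at 90% humidity can raise it further. Meanwhile, particles in a thin film can reach the air-water interface many times before freezing. Could a purified respirasome withstand this? Amphipol shields its hydrophobic surfaces, but does not lock the complexes together, and complex IV in particular is held by limited contacts. Some breakage is therefore likely. Each broken respirasome that leaves recognisable complex I is counted as I–III₂ or free complex I, lowering the result, while reassembly is unlikely to compensate. The size of the loss cannot be predicted from the protocol.

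Three preparations and different starting references will test reproducibility, but every grid receives the same treatment, so the counts could agree closely and still be low. The native gels describe the sample before this treatment.

I recommend estimating the solution proportion from quantitative native gels of the same pool, ideally supported by mass photometry. Comparing grids with and without KCl, and with a continuous support film or mild prior crosslinking, would help show how many of the partial assemblies arise during grid preparation.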